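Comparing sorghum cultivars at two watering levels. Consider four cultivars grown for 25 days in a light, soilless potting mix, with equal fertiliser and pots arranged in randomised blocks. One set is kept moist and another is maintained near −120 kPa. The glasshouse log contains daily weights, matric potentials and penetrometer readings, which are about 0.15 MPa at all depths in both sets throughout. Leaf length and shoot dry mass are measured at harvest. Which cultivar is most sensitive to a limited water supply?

Before attributing stunting to water, one asks whether drying also made the medium stronger. Loosely packed loamy sand, for example, can approach 1 MPa under moderate drying, and about 0.75 MPa restricts wheat leaves and tillers even when water is plentiful. A screen in such soil may largely rank responses to root impedance. Here, however, resistance is low and the same in both treatments. Hardening cannot explain the difference between them, and the standard analysis applies.

Begin by verifying exposure. Plot matric potential against time for each cultivar, because vigorous plants exhaust their water earlier. The comparison is fair when the cultivars experienced deficits of similar depth and duration.

Next, express growth relative to each cultivar's own control. Relative growth is the dry-treatment mean divided by the moist-treatment mean, and percentage loss is 100 × (1 − relative growth). Calculate this separately for shoot mass and for the length of a specified leaf. Absolute losses would tend to penalise cultivars merely for being large.

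Then test the differences. Run an analysis of variance on log-transformed values, with terms for block, cultivar, watering and the interaction of cultivar with watering. Each pot supplies one observation. Inspect the residuals for unequal spread and outliers. An interaction indicates that the cultivars lose different fractions of their growth.

Finally, back-transform each cultivar's treatment contrast to obtain a ratio with a confidence interval, and put the cultivars in order. If one has a clearly lower ratio than the rest, it is properly described as the most sensitive to water shortage under these conditions. The conclusion concerns young plants at a moderate deficit, and performance at grain filling requires its own experiment.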